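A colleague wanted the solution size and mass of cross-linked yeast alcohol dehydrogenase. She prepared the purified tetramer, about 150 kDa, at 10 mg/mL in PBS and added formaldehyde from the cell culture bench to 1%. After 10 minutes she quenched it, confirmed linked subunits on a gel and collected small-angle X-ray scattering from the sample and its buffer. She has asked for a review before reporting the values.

Both values may be too high. Ten minutes in 1% formaldehyde is enough to aggregate a purified enzyme, although cells tolerate it, probably because their proteins are crowded. Her gel demonstrates linkage but cannot establish shape.

She should first measure untreated enzyme and overlay the background-subtracted curves. A gain below q ≈ 0.5 nm⁻¹ rules out the treated sample. An atomic model cannot replace this control, since the stock may already contain oligomers.

For the repeat, the most useful change is to use BS³, which at 1-10 mM tends to leave curves intact for an hour. She should dissolve it in PBS immediately before use and begin at 1 mM, a 15-fold excess over tetramer. She should sample several times around 30 minutes, quench with 20-50 mM Tris, pH 8, and report values from the mildest condition that gives enough linkage and matches the control. That check matters because the guidance comes from a narrow set of proteins.

She should not assume that gel filtration or methanol-free formaldehyde would rescue the original recipe.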